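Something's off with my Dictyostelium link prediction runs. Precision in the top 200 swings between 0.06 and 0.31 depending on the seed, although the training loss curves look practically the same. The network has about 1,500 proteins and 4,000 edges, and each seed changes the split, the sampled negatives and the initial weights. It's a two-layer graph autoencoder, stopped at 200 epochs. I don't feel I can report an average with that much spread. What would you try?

My best bet is that the split causes most of the spread. In a network this small, which hubs and dense complexes supply the test edges can dominate the top 200. Counting noise alone would give a standard deviation of only about 0.03, and similar losses tell you little, because the loss barely reflects the extreme top of the ranking.

First, separate the three seeds. Run five splits with five initialisations each, holding the negative-sampling seed fixed, then vary only that seed on one split. Score common neighbours, degree product and degree-normalised length-three paths (L3) on the same splits. If those baselines rise and fall with your model, the split is responsible. In that case, use 20 or so shared splits and report paired differences from the baselines. Keep a spanning forest in training so that no protein loses all its edges, and remove both directions of each test edge.

If the negatives matter, check whether you are also sampling them for evaluation. Rank all non-training pairs instead, since there are only about 1.1 million, excluding self-pairs and validation edges. Precision will be lower but comparable between runs. For training, draw fresh negatives every epoch.

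If initialisation matters, 200 epochs may be catching runs at different stages. Allow up to 1,000 and stop on validation average precision, with a patience of about 50. Look at the top 200 from a bad run, too. If a few proteins fill the list, large embedding norms are probably dominating the decoder, so try weight decay or normalised embeddings. Always rank on logits, because saturated sigmoids create ties that can scramble the top of the list. Averaging ranks over five to ten initialisations should steady what remains.

If you have been ranking self-pairs, count them in good and bad runs. Dot-product decoders tend to score them highly, and if your network includes homodimers they can be much easier hits than other pairs. Remove them from both candidates and test positives, take a new top 200, and score them separately.

If the spread survives all this, it is a legitimate result. Report the mean, standard deviation and individual runs, alongside area under the precision-recall curve. A model that beats L3 on nearly every split is convincing even when its absolute precision varies.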